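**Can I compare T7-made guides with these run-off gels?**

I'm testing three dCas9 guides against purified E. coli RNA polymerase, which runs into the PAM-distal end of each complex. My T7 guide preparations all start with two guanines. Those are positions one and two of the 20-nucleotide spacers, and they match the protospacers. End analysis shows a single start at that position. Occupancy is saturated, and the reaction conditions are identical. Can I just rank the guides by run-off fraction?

Yes, you can. Starting guanines would deserve attention if they were added ahead of the spacer and had nothing to pair with. An unpaired 5′ extension lets more polymerase through from the PAM-distal side, probably because it helps the RNA–DNA hybrid begin to come apart. Your guanines belong to the spacer and pair with the target, so nothing dangles and there is nothing to trim.

Subtract the gel background, normalize each run-off fraction to the same template without dCas9, and average across independent reactions. The guide giving the least run-off is your strongest block.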